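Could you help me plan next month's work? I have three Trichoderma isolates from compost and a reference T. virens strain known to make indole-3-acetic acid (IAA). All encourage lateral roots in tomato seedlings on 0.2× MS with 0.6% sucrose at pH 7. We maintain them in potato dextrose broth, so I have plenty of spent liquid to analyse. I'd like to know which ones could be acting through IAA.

Start fresh cultures in your tomato medium as well as broth. Even your reference strain may yield no detectable IAA in dilute MS with ample tryptophan, so spent broth cannot answer this.

1. Give every strain 48 hours in each liquid. Split the mycelium into fresh portions with or without 10 mM tryptophan for another 48 hours, keeping fungus-free controls.

2. Adjust 30 mL of filtrate to pH 3, extract in darkness with 15 mL of ethyl acetate, dry, and redissolve in 50 µL.

3. Separate 5 µL beside standards on silica using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk–Salkowski mixture (1:3) and heat for seven minutes at 90°C.

4. Demand IAA's position, its colour and an increase with tryptophan. T. virens can make a differently coloured compound at the same height.

5. Test extracts on DR5::GUS Arabidopsis for 24 hours against solvent and IAA.

For strains positive only in broth, IAA remains unsupported, though not excluded. Try divided plates next for volatile effects, controlling for carbon dioxide.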